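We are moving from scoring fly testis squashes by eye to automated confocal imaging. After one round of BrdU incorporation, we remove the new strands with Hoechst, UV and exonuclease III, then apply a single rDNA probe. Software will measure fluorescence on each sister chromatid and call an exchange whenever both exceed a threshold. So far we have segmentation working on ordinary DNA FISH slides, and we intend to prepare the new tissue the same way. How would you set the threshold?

Settle the fixation first, because your software will accept any sufficiently bright second sister as an exchange. Ordinary DNA FISH squashes usually use 45% acetic acid, and even 4–5 minutes in it can allow hybridization that does not depend on BrdU. The acid probably breaks DNA, giving exonuclease III entry to the strand you meant to keep. The resulting fluorescence comes from probe bound at the locus, so confocal sectioning will not remove it.

1. Prepare 13% acetic acid/4% formaldehyde from 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid.
2. Fix the testes for 4–5 minutes, then squash.
3. Take testes that never received BrdU through every treatment, and image them at identical laser power and gain.
4. If they show rDNA spots, try less acid while keeping the spreads readable. Raising the threshold instead could discard small, real exchanges.
5. Once they are essentially dark, set the threshold above the remaining background.

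The artifact's size has not been quantified, so let your own unlabeled slides decide whether 13% is low enough.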